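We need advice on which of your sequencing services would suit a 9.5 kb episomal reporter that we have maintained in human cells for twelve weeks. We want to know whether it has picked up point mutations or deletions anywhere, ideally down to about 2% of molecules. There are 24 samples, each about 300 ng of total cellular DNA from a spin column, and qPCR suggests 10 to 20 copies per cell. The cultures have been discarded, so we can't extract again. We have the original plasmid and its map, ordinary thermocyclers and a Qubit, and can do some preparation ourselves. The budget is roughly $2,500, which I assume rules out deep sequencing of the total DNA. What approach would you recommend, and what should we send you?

I recommend long-range PCR followed by Illumina amplicon sequencing for point mutations, plus nanopore reads for large deletions. You're right about total DNA, since the reporter is only about 0.002% of it.

1. Design two nearly full-length amplicons using back-to-back primer pairs at well-separated sites, so each covers the other's primer sites. Alternatively, halve the PCRs with PrimeSTAR GXL and one inward-facing pair, 5′ ends about 130 bp apart. Besides the short product, this gives the whole circle with internal copies of both primer sites, though it misses deletions that remove either site. Optimise on original plasmid diluted into untransfected human DNA.
2. Use 30 to 50 ng per reaction (roughly 50,000 copies or more), a long-range proofreading enzyme and 25 to 30 cycles. Reserve the rest for confirmation.
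3. Process that plasmid mixture as your error baseline, ideally alongside a 2% spike of a known variant.
4. Check products on a gel, bead-purify without excising bands (0.5x removes the 130 bp product), and quantify by Qubit.
5. Send about 500 ng of each product, the map and primer positions. Request at least 5,000-fold Illumina coverage and raw, unfragmented nanopore reads, since a standard consensus hides minor variants.

Pooling each sample's amplicons makes your budget plausible, but get a quote first. If both platforms cost too much, keep Illumina and use nanopore only where gels show unexpected shorter products. If full-length PCR struggles, use overlapping 3 kb amplicons, accepting that some large deletions will be missed.

PCR favours shorter molecules, so confirm deletion frequencies by ddPCR on the reserved DNA, and borderline mutations with an independent PCR. With the inward pair, call primer sites from reads extending past the primer's 5′ end, and confirm mixed calls there with other primers, since oligo sequence might carry over.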